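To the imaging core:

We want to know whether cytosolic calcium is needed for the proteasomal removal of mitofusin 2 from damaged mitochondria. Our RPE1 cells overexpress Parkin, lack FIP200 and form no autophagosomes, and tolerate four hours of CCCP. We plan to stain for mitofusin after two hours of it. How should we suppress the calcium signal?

Reply: Cell death shouldn't trouble you, since your exposure is well within what the line tolerates.

The usual tool is BAPTA-AM, and using any blocker to explain a disappearance raises the question of whether it also closes a second disposal route. If it does, both routes' work gets credited to one. In ordinary Parkin-expressing cells, 10 µM can suppress general autophagy, making mitophagy look more specifically dependent on calcium than it is.

For that to happen, there must be autophagy to suppress. Your cells make no autophagosomes with or without the chelator, so there is no such contribution to lose. Load the customary 10 µM for 30 minutes, keep it present during CCCP, confirm buffering as usual, and compare mitofusin loss with vehicle.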